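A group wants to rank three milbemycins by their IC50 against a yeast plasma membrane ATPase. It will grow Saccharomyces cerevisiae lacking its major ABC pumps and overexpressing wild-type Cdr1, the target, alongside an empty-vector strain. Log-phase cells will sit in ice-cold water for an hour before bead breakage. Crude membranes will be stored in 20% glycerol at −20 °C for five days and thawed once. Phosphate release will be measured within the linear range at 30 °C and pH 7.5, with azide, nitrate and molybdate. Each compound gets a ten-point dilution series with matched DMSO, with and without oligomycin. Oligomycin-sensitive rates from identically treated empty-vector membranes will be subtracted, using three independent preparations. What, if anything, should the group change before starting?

The ranking depends on whether the phosphate you attribute to Cdr1 really comes from it, so I would start with the other enzymes in crude membranes. Azide suppresses the mitochondrial ATPase, nitrate the vacuolar one, and molybdate nonspecific phosphatases. The proton pump Pma1 remains, but pH 7.5 is above its optimum, and it is largely insensitive to oligomycin, so it should drop out of the difference.

Oligomycin is not specific to Cdr1, which could matter if mitochondrial activity or other pumps survived. However, the major ABC pumps are deleted, and subtracting identically treated empty-vector membranes should account for the remainder. Because both oligomycin conditions cover the dilution series, effects of the milbemycins on background enzymes are accounted for too.

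The hour in ice-cold water might look harmful, but withdrawing glucose lets Pma1 return to its less active state, which helps here. I see no particular reason for it to damage Cdr1. Storage at −20 °C would concern me over months, but five days in glycerol with one thaw is modest. Losing some activity would mainly shrink the signal without reordering the compounds.

Milbemycins are hydrophobic and will partition into membranes, so their apparent IC50 values may depend on how much membrane is present. That limits comparison with other assays, but a ranking under common conditions is still meaningful. Matched DMSO handles solvent effects, linear rates guard against substrate depletion, and ten concentrations across three preparations should resolve substantial differences in potency.

I would run the experiment as planned, with no change to the design. As a routine precaution, test all three compounds side by side on each preparation at the same membrane protein concentration. Then fit each preparation separately, treating compounds as unresolved if their differences are no larger than the variation between preparations. I am fairly confident this will give a sound ranking, although very similar compounds may finish in a tie.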